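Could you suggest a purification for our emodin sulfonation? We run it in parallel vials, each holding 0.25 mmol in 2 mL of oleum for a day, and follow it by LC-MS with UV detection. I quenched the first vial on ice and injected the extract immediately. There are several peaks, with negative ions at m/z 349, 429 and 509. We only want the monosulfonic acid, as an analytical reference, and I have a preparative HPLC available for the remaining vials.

Let the crude mixture converge before you separate anything. Your ions correspond to mono-, di- and trisulfonated emodin, but sulfonation reverses once excess sulfur trioxide is gone, presumably by acid-catalyzed hydrolysis. In acetonitrile/hexane at room temperature, the extra groups are lost within about three hours, leaving essentially one monosulfonic acid. You might expect a less crowded disulfonated isomer to survive, but none does. Immediate preparative HPLC would remove material that is about to become your product.

1. Pour each remaining reaction carefully onto ice, extract with ethyl acetate, dry as usual and evaporate. Avoid neutralization or rigorous drying, since residual acid and water may drive the conversion.
2. Analyze the residue at once with a known amount of a stable internal standard, and record the time since the quench.
3. Stir the entire crude in acetonitrile/hexane at room temperature.
4. After one and three hours, sample both liquid layers and any solid, so that a compound changing phase is not counted as consumed. Inject promptly, because samples may keep reacting in the autosampler.
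5. Follow each UV area relative to the standard. For mole fractions, divide each area by its molar response factor, then by the sum of those corrected areas. Raw ion counts will not give these fractions.
6. Confirm that the peak with m/z 349 grows as the polysulfonated peaks vanish. Watch for emodin at m/z 269, at its own retention time, which would mean the reaction has gone too far.
7. When the polysulfonated peaks have gone, purify on silica with 10:1 ethyl acetate/ethanol.
8. Check for three aromatic protons by NMR, and establish the substitution position with two-dimensional spectra.

The evidence is limited to emodin, and the contributions of solvent, acid and water have not been separated, so follow one vial through before committing the others.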